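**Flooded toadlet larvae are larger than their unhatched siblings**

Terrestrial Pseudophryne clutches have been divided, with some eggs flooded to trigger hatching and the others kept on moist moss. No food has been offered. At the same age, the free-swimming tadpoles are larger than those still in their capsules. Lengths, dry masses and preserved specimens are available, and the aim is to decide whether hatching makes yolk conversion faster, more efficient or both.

Larvae given no food can still eat. In water that appears clean, they may take in enough microbes, biofilm or debris to fill the intestine and produce feces within two days, while siblings on land stay packed with yolk. Size alone cannot distinguish this from a change in yolk use, unless feeding is ruled out because mouths and guts never become functional during the experiment.

1. **Inspect both groups first.** This is the decisive check. Photograph the underside of each larva through a dissecting microscope, opening the body wall where it blocks the view. Rate remaining yolk, foreign contents and feces individually against the unhatched siblings.

2. **Fill gaps in sampling.** Each clutch needs a baseline at division and age-matched samples afterward. Repeat the run if early samples are missing, as visible yolk may last under two days.

3. **Locate the onset of ingestion.** Limit statements about yolk conversion to earlier samples. To extend that period, try rinsed larvae, filtered water and frequent transfers to fresh containers, then confirm by reinspection.

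4. **Recalculate efficiency.** For every clutch and treatment, divide the increase in dry tissue by the decrease in dry yolk. Keep ingested matter out of both, taking care where yolk lies within gut coils. When ingestion provides a share f of the gain, efficiency is inflated by 1/(1 − f), so a 20% share would mean a 25% overestimate. Removing gut contents leaves any food-derived tissue behind.

5. **Match the conclusion to the timing.** An advantage that precedes foreign material can support a yolk explanation. If it emerges only later, or inspection is impossible, report greater aquatic growth and list both yolk use and incidental feeding as candidates.

Support for these precautions is qualitative and confined to well-developed larvae of one species. Finding material in your tadpoles shows ingestion but leaves its contribution to growth unknown.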